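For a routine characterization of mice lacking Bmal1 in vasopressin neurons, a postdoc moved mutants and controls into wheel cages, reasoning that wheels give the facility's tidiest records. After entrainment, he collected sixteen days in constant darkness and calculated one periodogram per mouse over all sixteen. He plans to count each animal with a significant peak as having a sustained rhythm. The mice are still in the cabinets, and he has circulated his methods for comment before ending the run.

Keep the mice in darkness to about day 28, and score the last week by itself. Although this genotype usually preserves a weak rhythm in home-cage movement, its wheel rhythm tends to start out split and long in period, then disappear in most animals after roughly 10–20 days. A sixteen-day record ends in the middle of that transition, and its early cycles can produce a significant peak for a mouse that has already become arrhythmic.

The revised procedure should be as follows.

1. Apply the chi-square periodogram to each mouse's first and fourth weeks, using identical settings. Give the proportion rhythmic for each genotype in each week.
2. Read every actogram and mark when the band of activity dissolves, if it does.
3. Verify that controls pass with only a week of data and that mutants still use the wheel. A short window or an idle wheel can mimic a lost rhythm.
4. Collect motion or temperature alongside running, in a further cohort if necessary, and ideally include cages without wheels. Loss confined to running suggests a defect in that output. Loss of all readouts only in wheel cages points to wheel access, whereas loss in both kinds of cage points to time in darkness.
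5. Restrict comparisons with other lines to the same assay and the same days of darkness.
6. Avoid concluding from behavior that the suprachiasmatic nucleus has stopped. To address that, follow PER2::LUC in shell and core separately, cycle by cycle, and use cell-specific fiber photometry where slices and behavior disagree. Subtract a 24-hour moving average, smooth, place peaks midway between upward and downward zero crossings, and measure periods between peaks.

Reports from different groups are inconsistent, and it is unproven that the wheel itself causes the decline. He should use the extended record to see whether it happens in his colony.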